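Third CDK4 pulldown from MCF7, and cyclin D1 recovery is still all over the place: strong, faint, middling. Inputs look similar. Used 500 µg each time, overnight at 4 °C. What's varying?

My best bet is that the complex is falling apart to varying degrees overnight or during washes. Reprobe all three blots for CDK4 to check.

If CDK4 recovery is steady, you're losing cyclin D1 from it. Use fresh lysate in 0.5% NP-40 with protease and phosphatase inhibitors, bind for two to three hours, and do three cold, identically timed washes.

If CDK4 tracks cyclin D1, capture is varying. Resuspend the beads before every aliquot, use a cut tip and keep to one antibody lot.

Should the scatter persist, run duplicate IPs from one lysate. Agreement points to the cultures, since confluence, serum and oestrogen affect complex assembly in MCF7. Harvest at about 70% confluence, a fixed time after feeding.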